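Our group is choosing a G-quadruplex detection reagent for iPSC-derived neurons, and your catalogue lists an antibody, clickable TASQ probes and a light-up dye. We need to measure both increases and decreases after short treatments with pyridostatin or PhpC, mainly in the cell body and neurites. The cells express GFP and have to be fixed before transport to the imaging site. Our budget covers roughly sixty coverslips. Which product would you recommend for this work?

We recommend the clickable TASQ probe, applied after fixation with a far-red dye. It suits the mostly RNA quadruplexes of the cytoplasm and neurites, stays clear of GFP, and cannot stabilise quadruplexes during your live treatment.

Fix in 4% paraformaldehyde for 10 to 15 minutes, permeabilise gently and use RNase-free solutions. Skip pre-extraction, which can strip RNA and damage neurites. Ideally, stain and mount before shipping cold and dark. Staining on 50 µL drops means about 3 mL of working solution in total, and remember to budget for the matching click dye.

Spend twelve coverslips on a duplicate pilot covering vehicle, pyridostatin, two PhpC doses, RNase and no probe. This matters because PhpC alone can raise azMultiTASQ counts in pre-extracted cancer cells, though your neurons may differ. If counts don't fall, add a condition with PhpC an hour before pyridostatin, and look for a smaller rise over PhpC alone than pyridostatin gives over vehicle. The other 48 coverslips can cover three differentiations. Use GFP to outline the cells, and report intensity and foci per soma area or neurite length, with exposure leaving room for changes either way.

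Choose the antibody instead if nuclear DNA quadruplexes become the priority or the pilot shows too little range. The light-up dye is most useful for live imaging, which your transport step rules out.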